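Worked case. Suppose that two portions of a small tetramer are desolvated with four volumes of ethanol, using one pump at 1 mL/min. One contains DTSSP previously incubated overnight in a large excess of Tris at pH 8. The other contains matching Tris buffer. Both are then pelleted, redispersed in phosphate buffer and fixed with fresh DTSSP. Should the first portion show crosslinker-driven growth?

Unequal ethanol delivery is the obvious concern, but the portions share a pump and a rate. More interesting is that a linking reagent seems to be present during assembly. When molecules are being crowded together, such a reagent can probably turn brief encounters into lasting attachments. Active DTSSP in a desolvation can thus enlarge particles with increasing dose, although one might expect it to keep them small.

To join two proteins, however, a molecule needs two reactive ends. After a night in excess Tris, the esters have reacted with its amine or with water, and nothing remains that can form a bridge.

Expect no growth from crosslinking during assembly, and run the comparison as written. Both portions effectively follow the route to the smallest particles: formation without active crosslinker, collection, and only then fixation in aqueous buffer, using 5 mM DTSSP for one hour at 4 °C.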